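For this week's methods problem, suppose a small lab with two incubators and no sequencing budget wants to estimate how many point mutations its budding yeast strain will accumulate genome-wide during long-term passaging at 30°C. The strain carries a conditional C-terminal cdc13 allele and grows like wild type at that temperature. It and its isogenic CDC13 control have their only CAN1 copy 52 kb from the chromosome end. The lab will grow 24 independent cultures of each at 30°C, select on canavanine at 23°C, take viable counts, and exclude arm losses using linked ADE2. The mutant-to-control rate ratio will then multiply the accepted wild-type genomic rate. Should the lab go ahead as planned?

Multiplying the genomic rate by a CAN1 ratio assumes that the cdc13 allele changes mutation at CAN1 by the same factor as it does across the genome.

Much of the design is sound. Twenty-four cultures per strain can resolve a severalfold rate difference, and growth at 30°C matches the intended passaging. Selection at 23°C protects conditional mutants from dying on the plates, while viable counts account for population size. Linked ADE2 removes resistance caused by arm loss.

The reporter's position is harder to dismiss. Although identical in both strains, it lies near a protected telomere in the control and a potentially compromised one in the mutant. Impaired Cdc13 function can allow resection from chromosome ends, exposing single-stranded DNA that is prone to base damage and error-prone copying. Resection can extend for tens of kilobases, and repair by break-induced replication is mutagenic over longer distances, so 52 kb is not safely out of reach. Both routes can leave a can1 point mutation on a complete, ADE2-positive arm. Normal growth does not exclude them, because rare episodes could dominate mutation counts without affecting doubling time.

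For illustration, suppose the terminal 60 kb at all 32 ends mutated ten times faster while the remainder was unchanged. Those regions total about 1.9 Mb, or 16% of the genome. The true genomic increase would be about 2.4-fold, whereas the lab would report tenfold. Whether this allele has such an effect at 30°C is unknown, but the proposed assay cannot distinguish it from a uniform increase.

The plan therefore carries a substantial risk of overestimation and should change. The lab should move the sole CAN1 copy to the same internal site in both strains, hundreds of kilobases from either telomere, and use that ratio to estimate the rate for the bulk of the genome, stating that any excess near chromosome ends is excluded.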